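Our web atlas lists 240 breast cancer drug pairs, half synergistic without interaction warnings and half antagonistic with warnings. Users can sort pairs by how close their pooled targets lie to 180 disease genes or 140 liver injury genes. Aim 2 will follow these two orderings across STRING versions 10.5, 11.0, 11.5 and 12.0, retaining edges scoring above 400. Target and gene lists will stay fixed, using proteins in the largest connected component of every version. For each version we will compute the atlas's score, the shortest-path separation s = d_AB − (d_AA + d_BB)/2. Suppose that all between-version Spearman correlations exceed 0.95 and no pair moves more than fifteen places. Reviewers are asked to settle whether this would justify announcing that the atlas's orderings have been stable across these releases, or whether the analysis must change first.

The proposed announcement describes two particular orderings over four particular releases, so the issue is whether these statistics could look good while those orderings changed materially.

The split into two contrasting classes could inflate the correlation. If the classes occupied separate halves of the list and were shuffled completely within each half, Spearman's coefficient would still be about 0.75. Reaching 0.95 in that situation, however, requires an average within-class correlation of about 0.80, and the fifteen-place limit raises the minimum within each block of 120 to about 0.91. Class separation therefore cannot be concealing wholesale reshuffling.

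A high overall correlation could also hide a few large moves, but the same limit confines every pair to about 6% of the list. Neighbours may swap and the top ten may change membership, yet a pair in the top ten must stay within the top twenty-five. Extensive ties are an unlikely explanation too. Although individual path lengths are small integers, the score averages over well above a hundred proteins, giving much finer steps.

The score itself raises a different doubt. With a few targets set against 180 or 140 genes, separation may largely reflect target number and connectivity, while the gene list's internal distance is common to all pairs and cannot affect their ranks. Stability might thus arise from persistent hubs, shared drugs or evidence carried over between releases. These would be explanations of the stability, and would leave it true. A degree-matched null would matter for a claim of biological specificity, but no result from it could alter how far the pairs moved. Likewise, fixing the protein lists and edge threshold appropriately isolates the effect of changing networks, and the score tested is the one users sort by.

With high confidence, the supposed results would justify the announcement, and Aim 2 should proceed unchanged. The atlas can report that, for the fixed lists and edges scoring above 400, both orderings were stable across STRING 10.5 to 12.0.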